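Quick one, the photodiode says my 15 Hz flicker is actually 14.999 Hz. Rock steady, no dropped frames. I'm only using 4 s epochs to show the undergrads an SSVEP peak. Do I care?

No, you're fine. A 4 s epoch gives frequency bins 0.25 Hz apart, so your 0.001 Hz error is just 0.4% of a bin. The peak will land at 15 Hz with no visible leakage. Tiny offsets like this are normal, because display and recording clocks never agree exactly.

If you average the waveforms before the FFT, start each epoch from a flicker onset trigger or photodiode edge so the phases line up. Plot Oz out to about 50 Hz, and the students will probably see harmonics at 30 and 45 Hz too.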